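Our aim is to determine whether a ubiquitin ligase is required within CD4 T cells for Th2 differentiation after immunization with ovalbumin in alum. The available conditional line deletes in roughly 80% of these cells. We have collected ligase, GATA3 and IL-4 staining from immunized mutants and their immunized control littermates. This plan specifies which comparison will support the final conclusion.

We will first compare escapers with littermate cells. If escapers are impaired, their resemblance to deleted cells will count as inconclusive, since both may lack T cell-derived IL-4, a plausible but unproven mechanism. The deciding analysis will use congenically marked 1:1 control and mutant marrow chimeras, immunized at least eight weeks after transplantation. Donor GATA3+ IL-4+ frequencies will be compared by paired test, excluding host cells. We will declare an intrinsic defect only if mutants lag beside controls that respond robustly relative to control-only chimeras. If controls falter, we will lower the mutant share.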